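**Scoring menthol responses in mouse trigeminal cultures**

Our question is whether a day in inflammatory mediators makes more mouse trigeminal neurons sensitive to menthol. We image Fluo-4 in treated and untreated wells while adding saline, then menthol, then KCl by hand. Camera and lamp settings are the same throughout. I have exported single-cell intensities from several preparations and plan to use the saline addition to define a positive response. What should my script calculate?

**Best answer**

Have it calculate a threshold from each well's saline response, but never let that threshold exceed a fixed noise boundary.

Sensitized neurons may fire from the fluid movement alone, which puts real signals in your negative control. If 10% respond to saline with amplitude A, the mean is about 0.1A and the SD about 0.3A, so mean + 3 SD is about A. Menthol responses of that size or smaller are then lost from the very wells where you expect more. A 99th percentile also lands among real signals, and sharing an inflated threshold undercounts both groups.

1. Take about 10 seconds of baseline and 35 seconds of response for each addition. Confirm that pipetting was matched and that cells recovered before menthol.
2. Calculate each ΔF as the smoothed peak minus the baseline immediately before it.
3. Before comparing treatments, pool saline ΔF from untreated wells across preparations. Fix a boundary, C, above that noise and below clear menthol or KCl responses.
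4. Using every cell in a well, set `threshold = min(saline mean + 3*SD, C)`. This is the step that prevents the undercount.
5. Report the percentage with menthol ΔF above their well's threshold.
6. Also report the percentage with saline ΔF above C, as a readout of mechanical sensitivity.

Next, plot saline amplitudes and uncapped thresholds by group. A high tail and frequent capping in treated wells suggest real saline responses. Since adding menthol also moves fluid, repeat the comparison in saline-negative neurons, bearing in mind that they are a selected subset, and test a TRPM8 antagonist.

The rule comes from a single culture system and may not be optimal for yours, so rerun it with other plausible values of C. Capping can produce false positives in technically noisy wells, and it is unsuitable if noise and responses overlap heavily.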